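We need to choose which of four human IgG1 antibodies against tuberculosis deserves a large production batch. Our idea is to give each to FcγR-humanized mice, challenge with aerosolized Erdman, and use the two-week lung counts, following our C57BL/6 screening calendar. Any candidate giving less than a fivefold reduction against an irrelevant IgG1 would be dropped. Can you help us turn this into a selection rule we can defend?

Each fold reduction comes from two lung counts: what grows in control mice by harvest day, and what remains in treated mice. Plating has a detection limit, so the control burden caps the reduction you can measure. If controls were only threefold above that limit, no candidate could demonstrate your fivefold threshold.

This matters because untreated FcγR-humanized mice have lighter lung burdens than C57BL/6 mice at two weeks, although they make up the difference by four. Your usual calendar might still leave enough range, but using it unchecked risks discarding a useful antibody. Build the selection on a three-week experiment.

1. Randomize humanized mice among the four candidates and the irrelevant IgG1, with groups sized to detect a fivefold change. Add P1AM25 as a positive control if you can obtain it.
2. Administer 50 μg per mouse intraperitoneally on the day before challenge.
3. Deliver about 18 colony-forming units (CFU) of Erdman, with every group represented in each aerosol run.
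4. Administer another 50 μg ten days after challenge.
5. Harvest around day 21 and plate the lungs. Leave spleens out of the ranking, since even an antibody that protects lungs may show nothing there.
6. Confirm that control counts sit well above the detection limit. Expect P1AM25 to cut lung CFU about tenfold. If it does nothing, investigate the run before rejecting any candidate.
7. Subtract each candidate's mean log10 CFU from the control mean. Your fivefold threshold is a difference of about 0.7. Calculate confidence intervals adjusted for the four comparisons.
8. Retain candidates that reach 0.7 and whose intervals exclude zero. Not every antibody protects, so hold the order if none qualifies.

Send the qualifying antibody with the largest day 21 lung reduction to production, and use manufacturing yield to break a close tie.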